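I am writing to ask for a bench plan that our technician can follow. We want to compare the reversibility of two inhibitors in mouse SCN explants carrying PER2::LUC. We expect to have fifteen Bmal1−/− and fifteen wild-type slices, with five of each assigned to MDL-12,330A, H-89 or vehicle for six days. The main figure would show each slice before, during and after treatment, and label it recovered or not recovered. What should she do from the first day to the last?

Build the schedule around two washouts. After chronic exposure to either inhibitor, wild-type explants recover immediately on the first, while Bmal1−/− explants usually restart only after the second. This rests on how the recordings look, not on tallied recovery rates, but plan for it: labelling slices after one change would make a delay look like lasting suppression.

1. Place the slices on membrane inserts over 1.2 ml of recording medium containing 0.1 mM luciferin. Record baseline luminescence from all thirty at 36 °C.
2. During a medium change, add 1 µM MDL-12,330A, 10 µM H-89 or vehicle. Leave the dishes undisturbed for the six days. Expect the treated mutants to lose their rhythms at once and the treated wild types to damp as exposure continues.
3. Lift each membrane into a new dish of fresh, drug-free medium and keep recording. Mutants that look flat here stay in the experiment.
4. Transfer every arrhythmic mutant again, into another dish of fresh medium. The best gap has not been established, so try five days, within a working range of three to seven.
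5. Record for another week. This matters as much as the transfer. The reason for the lag is unknown, and the mutants may just need time, but washing and continuing to record works either way.
6. Fit the baseline of each trace and identify repeated peaks individually. Do not insist on a steady daily period, because untreated mutant intervals average about 18 hours and vary widely.
7. If the mutants are still flat, examine their viability and look for drug carryover before attributing the loss to either inhibitor.

Have her mark both washouts on the figure, note which one preceded each restart, and assign "not recovered" to a mutant only after the final week of recording.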